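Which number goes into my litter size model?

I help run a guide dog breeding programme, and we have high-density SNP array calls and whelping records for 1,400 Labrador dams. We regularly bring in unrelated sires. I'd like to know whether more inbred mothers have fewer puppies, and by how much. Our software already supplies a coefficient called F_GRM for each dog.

Best answer: Use F_ROH, the share of the autosomes in homozygous runs longer than 1.5 Mb, alongside your usual covariates. Those runs expose rare recessives, which seem to cause most inbreeding depression. F_GRM also picks up coincidental matches at common SNPs, and that noise flattens its slope to roughly var(F_ROH)/var(F_GRM) of the F_ROH slope, especially in outbred stock. You could therefore underestimate the puppies lost.

Revalidate the human run-calling settings for dogs. The evidence isn't unanimous, so put both measures in one model and see whether F_ROH carries the effect.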